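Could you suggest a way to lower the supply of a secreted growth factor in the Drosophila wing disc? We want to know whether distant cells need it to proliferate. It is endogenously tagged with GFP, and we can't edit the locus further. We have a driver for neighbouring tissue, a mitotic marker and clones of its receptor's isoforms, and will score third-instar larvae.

Your tag invites a membrane-anchored anti-GFP nanobody, but that choice assumes that a binder which recognises a label will retain whatever carries it. Such tools can work on one target and miss another, and a miss looks just like a target that doesn't matter. If your factor escaped, the discs would grow normally and you might wrongly decide that distant cells don't need it.

I can't predict that for your ligand, but it happens in C. elegans. A muscle Morphotrap that works for Wnt captures no visible EGL-17::YPET, for unknown reasons. Expressing that FGF's own receptor isoform, EGL-15(5A), in muscle does make a sink, although it displaces only about half the target cells.

So try the nanobody, and image before counting mitoses. Ligand should accumulate on the trapping tissue only when the trap is present, and fall in target cells matched for stage and distance from the source. If it doesn't, express the receptor isoform that binds your factor in nearby tissue that normally collects none. Inspect that tissue for effects of receptor signalling, and repeat both measurements.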